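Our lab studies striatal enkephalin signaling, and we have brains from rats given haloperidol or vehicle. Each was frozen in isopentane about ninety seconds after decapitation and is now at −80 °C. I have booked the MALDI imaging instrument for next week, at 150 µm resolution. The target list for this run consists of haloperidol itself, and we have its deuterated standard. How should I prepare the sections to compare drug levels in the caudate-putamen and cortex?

Each MALDI pixel reflects the molecules that remain after dissection and mounting, dissolve into the matrix and then ionize. For enkephalins, survival is a serious obstacle, because freezing only suspends the peptidases that cut them. Mapping those calls for heating the fresh brain at 95 °C before it is frozen.

Your only target is haloperidol, which has no peptide bonds for those enzymes to attack. Your frozen brains are suitable as they are.

Cut sections of equal thickness at matched levels, thaw-mount them on conductive slides and dry them in a desiccator. Spray the deuterated standard evenly, apply the matrix and acquire in positive-ion mode. Divide the drug signal by the standard signal at every pixel to correct for regional ion suppression. Use the vehicle brains to check for interfering peaks, and confirm the drug's identity by tandem mass spectrometry.

Finally, average the ratio within each region and compare caudate-putamen with cortex within each rat. If you need concentrations, include a dilution series spotted on vehicle sections.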